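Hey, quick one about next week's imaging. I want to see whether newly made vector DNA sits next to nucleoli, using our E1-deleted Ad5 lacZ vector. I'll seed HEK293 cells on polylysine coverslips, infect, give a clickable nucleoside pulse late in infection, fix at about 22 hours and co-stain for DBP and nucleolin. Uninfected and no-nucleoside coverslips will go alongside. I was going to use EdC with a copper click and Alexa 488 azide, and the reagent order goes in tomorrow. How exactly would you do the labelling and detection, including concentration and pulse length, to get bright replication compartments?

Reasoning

Will the vector replicate at all? Yes, HEK293 cells supply E1, so I expect replication compartments at 22 hours. Will host DNA synthesis confuse things? Probably not much. It declines late in infection, and DBP marks the viral sites.

What does EdC need in order to label DNA? It looks like a simple cytosine substitute. But much of its signal comes after cells deaminate it and incorporate it as EdU. That works well in lines rich in cytidine deaminase, such as HeLa. Is HEK293 like that? No, it has little of this enzyme. Could anything compensate? Some label may pass through dCMP deaminase, but adenovirus brings no nucleoside kinase of its own. So I see a real risk of dim compartments, though I can't be sure EdC would fail.

Does EdU avoid this? It should, because host thymidine kinase activates it directly. Is its toxicity a problem? I doubt it, with fixation straight after a short pulse. A short pulse also keeps the label near where it was made.

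So I would order EdU instead. I would infect at about 5 infectious units per cell and add 10 µM EdU for the last 30 minutes. I would fix in 4% formaldehyde for 15 minutes, permeabilize in 0.5% Triton for 15 minutes and wash gently with 3% BSA. For the click, I would use PBS with 1 mM copper sulfate, 5 µM Alexa 488 azide and 10 mM fresh sodium ascorbate, added last. After 30 minutes in the dark at room temperature, I would wash well, block and stain for DBP and nucleolin. I expect that to give bright compartments, with uninfected S phase nuclei confirming the chemistry.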